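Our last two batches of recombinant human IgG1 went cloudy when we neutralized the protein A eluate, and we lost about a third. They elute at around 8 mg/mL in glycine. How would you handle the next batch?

I'd collect into buffer, dilute to 2 to 3 mg/mL, and stop at pH 5.5 to 6. Most likely, concentrated, acid-stressed antibody is precipitating as it approaches its pI, often 8 to 9 for IgG1, especially with little salt or a local overshoot from strong Tris.

Elute at about pH 3.5 if the antibody comes off well, using 50 mM acetate or your glycine. Collect into tubes containing enough 1 M sodium acetate, pH 6, to reach about 5.5, establishing the volume with blank buffer first. Mix gently straight away, then exchange into 20 mM histidine, pH 6, with 150 mM NaCl, provided your pI isn't near there.

Before committing the batch, split a small eluate between pH 5, 6 and 7, each with and without 150 mM NaCl or 200 mM arginine hydrochloride. After an hour, spin and measure A280. A pellet that redissolves with salt or lower pH suggests a solubility problem, while one that doesn't suggests acid damage. For that, try gentler elution with 0.5 M arginine around pH 4.

Host proteins and DNA also cloud on neutralization, though they'd rarely explain losing a third alone. If a gel of the pellet shows many other bands, add a 1 M NaCl wash before elution. Check the final material by SEC, since a clear solution can still contain aggregates.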